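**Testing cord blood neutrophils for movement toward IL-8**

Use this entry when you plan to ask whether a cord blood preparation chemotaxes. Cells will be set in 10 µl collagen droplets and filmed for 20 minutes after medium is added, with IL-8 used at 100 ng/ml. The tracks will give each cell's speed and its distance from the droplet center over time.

1. Put IL-8 in medium only, gel only, both and neither, to separate steering from speeding up.
2. Compare "both" with "neither" for speed.
3. Record the drift in "both" separately. Human neutrophils creep outward there, so expect it with cord cells. Subtracting it could mask weak chemotaxis, and whether it reflects adsorbed IL-8 or gradient-free bias is undecided.
4. Judge direction against "neither" and "gel only," since outward bias cannot drive cells inward.
5. When subtractions disagree, accept chemotaxis only if "gel only" cells consistently head inward. Otherwise, enter "unresolved."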